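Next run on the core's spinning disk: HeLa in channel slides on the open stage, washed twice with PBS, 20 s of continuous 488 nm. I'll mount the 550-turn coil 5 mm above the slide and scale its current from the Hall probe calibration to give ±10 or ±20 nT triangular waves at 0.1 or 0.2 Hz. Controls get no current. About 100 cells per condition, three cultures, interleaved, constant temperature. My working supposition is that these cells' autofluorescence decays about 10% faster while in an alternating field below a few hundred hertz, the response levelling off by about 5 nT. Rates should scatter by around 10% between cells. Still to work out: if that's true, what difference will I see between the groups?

Your comparison depends on the controls sitting well below the 5 nT at which the response levels off. Switching off the coil removes only your own field, so the question is what else reaches an open stage. Mains wiring, power supplies, fans and the spinning disk motor produce alternating fields at 50 or 60 Hz, their harmonics and the rotation frequencies, much of which falls inside your supposed sensitive band. As a rough estimate, tens to hundreds of nanotesla are ordinary beside such equipment. Only 5 nT is needed to saturate the controls, so the background is probably several to many times too large. Interleaving cannot help, because every group receives it.

The Earth's field is larger still, at roughly 50 µT, but it is essentially static and so does not count under your supposition. Cell scatter is not the limitation either. With 10% scatter and 100 cells per group, the standard error of a difference is about 1.4% before culture effects, so a real 10% contrast should be visible.

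If your supposition is true, I would therefore expect essentially no difference between any of the groups, within a few percent. The controls would already be decaying about 10% faster than unexposed cells, and adding 10 or 20 nT at either frequency would do nothing further. You would get the same result if the supposition were false.

Before running cells, measure the field at the slide with everything switched on, using a fluxgate with sub-nanotesla resolution from below 0.1 Hz to several hundred hertz. An ordinary Hall probe will not resolve this. You will probably need mu-metal shielding or active cancellation, with motors and supplies moved away, to bring the background to about 1 nT or less. Then recalibrate the coil in that arrangement and compare current on with current off. Only then should the predicted 10% appear, equally at both amplitudes.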